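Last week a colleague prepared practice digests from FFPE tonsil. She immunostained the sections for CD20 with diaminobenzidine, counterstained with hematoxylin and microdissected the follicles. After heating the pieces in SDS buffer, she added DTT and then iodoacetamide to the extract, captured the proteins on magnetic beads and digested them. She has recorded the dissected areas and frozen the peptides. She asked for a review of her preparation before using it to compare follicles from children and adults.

Her order of operations is appropriate. The stained material that calls for a different order is H&E tissue, where reduction and alkylation in the crude extract can remove up to four-fifths of the peptide yield. Eosin is thought to be responsible, and those samples need their bead washes first. Her slides carry diaminobenzidine and hematoxylin, with no eosin. A nuclear stain alone does not cause the loss, and diaminobenzidine has little effect on identifications. She can proceed with standard SP3 as follows.

1. Solubilize and de-crosslink the follicles in 300 mM Tris, pH 8, containing 2% SDS, and clear the extract.
2. Reduce in that extract for 45 minutes at 50 °C with 10 mM DTT. Let it cool, and alkylate for 45 minutes at 22 °C with 20 mM iodoacetamide, away from light.
3. Mix in 200 µg of beads, the amount suited to microdissected material. Add 2.5 volumes of acetonitrile to reach about 70%, and keep shaking for 10 minutes.
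4. Collect the beads magnetically and discard the liquid. Use 70% ethanol for two washes and acetonitrile for a third.
5. Take the beads up in 80 µL of 50 mM ammonium bicarbonate. Digest at 37 °C overnight at a trypsin-to-protein ratio of 1:50, then for four hours with a second, equal portion.
6. Acidify to 1% formic acid before raising acetonitrile to 95%, as this improves peptide recovery. Allow 10 minutes for binding, wash with acetonitrile and release the peptides into 2% DMSO. This removes detergent that escaped the earlier washes.

As routine quality control, she should assay each digest fluorometrically and note its yield beside the dissected area, then load equal amounts for the two age groups. Her frozen practice digests can go forward for analysis, and the staining gives her no reason to remake them.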